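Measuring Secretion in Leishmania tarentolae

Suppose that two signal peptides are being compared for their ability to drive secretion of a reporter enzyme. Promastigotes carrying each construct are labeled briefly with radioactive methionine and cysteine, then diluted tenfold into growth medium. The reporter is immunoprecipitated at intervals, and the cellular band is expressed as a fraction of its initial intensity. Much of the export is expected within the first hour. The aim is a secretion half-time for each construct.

A precursor band records export minus any new labeling. Dilution is meant to eliminate the second term, but in a few related procyclic trypanosome lines incorporation persists for as long as 30 minutes. The evidence is limited, and other organisms must be tested individually. Where it happens, early loss is concealed and the initial reference is too low. A fifth more label lengthens the apparent half-time by about a quarter.

The test is to chase each strain with and without cycloheximide, summing cellular and secreted reporter at 0, 5, 10, 20 and 30 minutes. A constant drug-free total justifies dilution alone, and a falling one suggests degradation or poor recovery.

A rising total calls for cycloheximide, premixed into the warm chase medium for both strains. Use the smallest concentration that halts incorporation, exploring 10–100 µg/mL first. Then fit the fraction remaining in three biological replicates to F(t) = exp(−kt), and report ln(2)/k with a confidence interval. Because the inhibitor may itself alter secretion, check the later decay against that of untreated cells.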